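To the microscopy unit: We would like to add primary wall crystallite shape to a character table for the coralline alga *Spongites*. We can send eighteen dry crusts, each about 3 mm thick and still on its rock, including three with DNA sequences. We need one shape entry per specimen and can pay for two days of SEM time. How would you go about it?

Thank you for the details. You want a single entry for an object built of several tissues. When those tissues present a feature differently, the entry can reflect where the operator happened to stop more than which organism was on the stub.

This can happen in another coralline, *Lithophyllum*. Its hypothallus shows regular rhomboidal plates, while the perithallus, and usually the epithallus, look irregular, possibly through recrystallization. If your crusts do likewise, casual field selection would overstate the number of granular types. Findings differ among labs, however, and I cannot assume that *Spongites* has either the same pattern or the same shapes.

We would start with vertical fractures of your three sequenced crusts, comparing all three tissues within each. For hypothallus we would use cells directly on the rock, or prostrate cells covering a buried conceptacle. We would read the outermost wall layer between filaments, face-on, in several cells. If shapes prove most regular there, we will score the other fifteen there too. Please leave the rock attached to protect that layer, and add a tissue column to your table.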